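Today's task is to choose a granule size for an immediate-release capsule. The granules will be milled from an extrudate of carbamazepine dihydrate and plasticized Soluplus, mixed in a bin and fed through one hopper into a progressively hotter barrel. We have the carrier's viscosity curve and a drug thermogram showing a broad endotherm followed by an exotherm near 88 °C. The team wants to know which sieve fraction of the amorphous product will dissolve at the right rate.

Feed the dihydrate separately, into carrier you have already melted and cooled, before you compare any sieve fractions. Melt polymer and plasticizer near 140 °C, bring everything downstream to about 60 °C, and introduce the drug directly ahead of an intensive kneading block.

Why? Losing water leaves this drug disordered, but only briefly. With one hopper, it can crystallize again before the carrier flows, and your dissolution curves would then confuse granule size with crystal content. Downstream feeding lets that disorder arise inside a working melt, where kneading disperses the drug at once.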